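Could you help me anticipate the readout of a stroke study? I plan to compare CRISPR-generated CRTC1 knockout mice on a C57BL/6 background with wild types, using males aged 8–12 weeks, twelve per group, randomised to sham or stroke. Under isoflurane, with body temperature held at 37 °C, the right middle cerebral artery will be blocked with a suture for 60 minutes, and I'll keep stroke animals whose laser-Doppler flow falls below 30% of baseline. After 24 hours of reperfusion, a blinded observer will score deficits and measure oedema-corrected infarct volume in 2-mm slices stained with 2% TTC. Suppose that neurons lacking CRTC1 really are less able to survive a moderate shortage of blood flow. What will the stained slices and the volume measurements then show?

It helps to follow neurons in two places. In the striatal core, flow collapses, ATP runs out within minutes, and most cells die whatever their genotype. In the surrounding cortex, collateral flow keeps neurons alive through repeated depolarisations. Calcium entry there should move CRTC1 into the nucleus to support CREB-dependent survival genes, and reperfusion gives those genes time to matter. This is where knockout neurons should fail.

Could the insult leave nothing to lose? That would require wild-type infarcts to fill nearly the whole arterial territory. Sixty minutes is substantial in C57BL/6 mice, but usually spares some cortex. By 24 hours, most lethally injured tissue has lost the dehydrogenase activity that reduces TTC, so the extra death should be visible.

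Lifelong knockout could also change the insult through body size, pressure or collaterals. CRTC1 loss can cause obesity, but weight differences at 8–12 weeks should be modest relative to what would alter suture fit. Your Doppler threshold removes failed occlusions, although it does not measure border-zone flow. Nothing here suggests a large vascular difference, and comparing weights, flow traces, exclusions and deaths by genotype is a reasonable check.

Expect uniformly red sham slices and a white infarct in the right striatum and adjacent cortex of both stroke groups. In knockouts, the white area should spread further into the cortex and along the front-to-back axis, giving a larger oedema-corrected volume and probably worse deficit scores. Striatal damage should differ little, so report cortical and striatal volumes alongside the total.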